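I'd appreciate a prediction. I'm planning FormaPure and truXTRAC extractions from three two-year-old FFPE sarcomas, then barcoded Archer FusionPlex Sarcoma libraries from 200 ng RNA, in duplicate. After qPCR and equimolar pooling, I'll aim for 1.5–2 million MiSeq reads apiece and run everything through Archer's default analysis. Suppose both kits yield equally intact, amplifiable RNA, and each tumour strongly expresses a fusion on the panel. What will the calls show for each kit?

Let's ask what differs between the two arms besides the kit. We have the same tumours, input mass, panel and analysis, and we are assuming equally amplifiable RNA. That leaves read depth as the main candidate, because equimolar pooling never delivers exactly equal counts.

Could that flip a call? Suppose one library gets 1 million reads and its partner gets 2 million. On a small targeted panel, a strongly expressed fusion from 200 ng of amplifiable RNA should give roughly hundreds to thousands of junction reads, whereas default calling needs only a handful of unique reads with a few distinct start sites. We would need a shortfall of well over tenfold to approach that threshold. That would be an obviously failed library, which qPCR and the read counts would reveal. Differences in tumour content between neighbouring sections should likewise be far too small to erase the margin.

So we should see the same fusion, with the same partners and exon junction, called in each tumour with both FormaPure and truXTRAC, in both duplicates. Supporting read counts will vary, and marginal secondary calls may come and go, but the driver calls should not separate the kits.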